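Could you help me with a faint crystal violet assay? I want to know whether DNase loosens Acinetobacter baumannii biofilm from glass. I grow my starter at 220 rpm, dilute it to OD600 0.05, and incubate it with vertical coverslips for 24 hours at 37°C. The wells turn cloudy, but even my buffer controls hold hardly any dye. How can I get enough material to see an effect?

Take your starter off the shaker. Cells carry their growth history into the assay even at a fixed OD, and those grown static lay down much more biofilm on glass by 24 hours.

Leave a fresh colony in broth, undisturbed, for about a day at 37°C. Mix at harvest, dilute straight to 0.05, and set up your coverslips as before. Use that suspension for both DNase and buffer wells. How much your strain will gain is uncertain, so first compare blank-corrected staining from three independent static starters and three equally old shaken ones.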